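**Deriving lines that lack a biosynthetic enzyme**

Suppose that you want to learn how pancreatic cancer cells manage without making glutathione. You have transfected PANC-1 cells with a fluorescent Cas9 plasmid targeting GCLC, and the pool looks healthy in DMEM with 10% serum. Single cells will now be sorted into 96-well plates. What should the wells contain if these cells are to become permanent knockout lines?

From sorting onward, use medium containing freshly dissolved 3 mM reduced glutathione and 100 µM β-mercaptoethanol. Include both, because glutathione alone sustains about four days of growth but yields almost no colonies. Although GPX4 uses glutathione, GCLC-null pancreatic cancer cells die largely by apoptosis, so ferroptosis protection misses the main cause of death. Nor can glutathione ethyl ester be assumed to refill their glutathione pool. The evidence is narrow and results differ between laboratories, so check the recipe in your line by counting colonies at days 10 and 17.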